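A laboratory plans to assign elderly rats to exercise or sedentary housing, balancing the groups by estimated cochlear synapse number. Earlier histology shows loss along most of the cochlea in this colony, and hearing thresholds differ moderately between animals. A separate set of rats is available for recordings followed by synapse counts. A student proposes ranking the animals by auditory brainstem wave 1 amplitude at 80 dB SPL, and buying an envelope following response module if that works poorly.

Question 1: Which change to the proposal is most worth trying, and why?

Answer: The student should record at 60 dB SPL. High levels are meant to sidestep outer hair cell damage, but in mice with widespread synapse loss, amplitude at 60 is more predictive despite such damage. It also does better than the slope of amplitude against level. Faint responses call for more averaging before more volume.

Question 2: Would disappointing predictions at 80 justify the purchase?

Answer: They would not justify it alone. In aging mice, wave 1 at 60 is roughly as accurate as the best envelope following response, so turning the tone down might deliver the same benefit as the module.

Question 3: How can the student tell whether this holds for rats?

Answer: The support comes from one mouse strain, so rats need their own calibration. Record the separate set at 60, 70 and 80, and fit synapses = b0 + b1 × amplitude for each level at matching frequencies. Cross-validate with whole rats held out, selecting the level within training folds. Use the winner only if it beats predictions from the mean count and from otoacoustic emissions alone.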